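Safety screens for tumour-hunting T cell receptors are supposed to catch those that also recognise healthy tissue. A screen that watches only the signalling protein TNFα can let some through. The T cells discharge their granules while making hardly any TNFα, probably because that takes a stronger stimulus. When detection sets a higher bar than the event itself, real events go unrecorded.

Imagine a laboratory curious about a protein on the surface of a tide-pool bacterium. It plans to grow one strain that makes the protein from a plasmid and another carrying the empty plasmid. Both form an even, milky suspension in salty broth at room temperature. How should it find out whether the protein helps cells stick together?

The easiest test, letting tubes stand, raises the bar in its own way and risks similar omissions. Sticking, like recognition, is the event, but detection takes drifting cells that collide and build clumps heavy enough to fall. Biofilm staining demands a grip on a surface instead. A real adhesive could be written off.

Though examples are still few, a protein can flunk both tests and yet make crowded cells harder to separate. So the laboratory should crowd them, spinning equally dense cultures for five minutes at about 3,200 × g. It should then roll the tubes at 33 rpm, with pellets unbroken, and track the liquid's cloudiness for two hours. The thing to look for, across at least three independent experiments, is a pellet that gives up its cells more slowly than the control.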